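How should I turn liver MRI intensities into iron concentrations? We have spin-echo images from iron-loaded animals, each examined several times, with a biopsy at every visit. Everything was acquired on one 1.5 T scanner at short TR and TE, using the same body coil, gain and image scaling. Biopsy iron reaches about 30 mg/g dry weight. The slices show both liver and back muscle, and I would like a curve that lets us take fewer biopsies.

**Best answer:** Regress ln(biopsy iron) on the plain mean liver signal. It is customary to divide by muscle first to cancel scanner scaling, but your fixed setup leaves little to cancel. The ratio still inherits the muscle's variability, so at short TR and iron below about 34 mg/g it can add more scatter than it removes.

Measure the mean intensity, S, in about 10 × 10 mm of uniform liver on a central slice, away from vessels and artifacts. Fit ln(iron) = a + b × S, leaving S untransformed. Because visits repeat, use a mixed model with a random animal effect and signal-dependent residual variance. The slope should be negative, and predicted iron is exp(a + b × S).

The evidence for this choice is limited, so also fit the ratio using a matching paraspinal region, and keep it only if it lowers error. Check by leaving out whole animals and plotting percentage differences from biopsy.

Monitor drift with a phantom. Changing the scanner, coil, gain or scaling invalidates a raw-signal curve.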